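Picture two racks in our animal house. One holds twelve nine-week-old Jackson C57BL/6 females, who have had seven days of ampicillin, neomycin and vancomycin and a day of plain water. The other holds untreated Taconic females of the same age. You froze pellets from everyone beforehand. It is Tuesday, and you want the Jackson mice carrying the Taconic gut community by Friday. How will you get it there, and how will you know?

Put each recipient in a clean, autoclaved cage with one Taconic female today, and leave them together. By about tomorrow her community should look like her companion's.

Many of you would reach for the gavage needle, because you can control the dose. But even with two doses, of faeces or caecal contents, you would wait about a week. Constantly eating fresh droppings may explain the difference, though that mechanism is untested.

Collect pellets on Wednesday, on Friday and then weekly, and sequence them. Use your frozen baselines to find the variants that distinguish the colonies. You want nearly as many Taconic markers as the donors carry, and few Jackson ones. Run untreated mice from both colonies and an antibiotics-only group alongside. Don't settle for total 16S copies, which bounce back within days even in mice given nothing.

And if you later swap the racks' roles, run a four-week pilot first. Gavage can take in one direction and fail in the other, antibiotics notwithstanding, and you cannot assume that sharing a cage fixes that.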